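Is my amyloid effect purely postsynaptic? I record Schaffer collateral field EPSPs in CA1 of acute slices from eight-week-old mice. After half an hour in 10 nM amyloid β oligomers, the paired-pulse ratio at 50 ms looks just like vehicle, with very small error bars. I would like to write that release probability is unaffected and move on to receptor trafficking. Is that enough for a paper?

Not yet, because a steady ratio does not rule out altered release. Doses like yours can increase release, whereas around 400 nM can reduce it. Your best check is FM1-43 unloading or pHluorin imaging in treated and vehicle slices, since neither relies on postsynaptic receptors. Favor imaging if it contradicts the ratio.

One possibility is that oligomers desensitize AMPA receptors at rest. The first pulse would then cause less additional desensitization, lifting the ratio just as extra release lowers it. Small error bars cannot reveal such a bias. The idea is unreplicated, though, and labs disagree on whether desensitization normally lowers the ratio, so test it in your slices.

For supporting evidence, give both groups 100 µM cyclothiazide with matched solvent and timing. Wait at least 10 minutes, check for population spikes, and record 25 and 50 ms pairs before and 30 minutes after oligomers or vehicle. A falling ratio with a growing first response, relative to vehicle, supports increased release. Cyclothiazide can itself alter release and inhibition, so measure its effect against time-matched slices without it.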